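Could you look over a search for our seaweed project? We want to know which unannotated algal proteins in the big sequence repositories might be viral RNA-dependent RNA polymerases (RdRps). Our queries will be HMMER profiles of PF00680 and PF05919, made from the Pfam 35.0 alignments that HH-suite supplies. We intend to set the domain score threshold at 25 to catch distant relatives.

Most of what that search returns will resemble reverse transcriptases (RTs), and your viral tally can end up around ten times too high. Add a sorting step, one already in use although never tested against simply tightening the threshold.

Infer a phylogeny for each alignment. Named RdRps mark one group, while maturases and group II intron proteins mark the RT group. Turn the two groups into separate profiles and run all your algal hits against both. Carry a protein forward as a candidate only when its RdRp score beats its RT score.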